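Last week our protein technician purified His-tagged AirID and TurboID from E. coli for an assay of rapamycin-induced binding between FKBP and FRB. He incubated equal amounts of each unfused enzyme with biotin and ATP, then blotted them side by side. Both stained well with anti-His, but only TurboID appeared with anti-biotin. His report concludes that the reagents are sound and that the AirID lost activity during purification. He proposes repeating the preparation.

The conclusion about AirID does not follow. TurboID was evolved by selection for self-labelling, whereas unfused AirID can be fully active and carry no detectable biotin. Two healthy preparations would give this very pattern. A shortage of accessible lysines might explain it, but the cause is unsettled and the observations are few.

He can settle the matter with the tube he already has. He should incubate the AirID with biotin, ATP and an AviTag protein of clearly different size, alongside a mixture lacking enzyme. If the substrate gains biotin only with AirID, the preparation is catalytically active. Wild-type BirA makes a suitable positive control here, while TurboID may fail on this substrate.

To establish proximity labelling, he should then test whether AirID–FKBP labels an FRB-bearing partner in the presence of rapamycin. Reactions without rapamycin, with free AirID and with an unrelated protein should remain near background. Biotin on the fusion itself would be unsurprising, since bait fusions can become labelled.

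Repurification is warranted if the enzyme fails to label other proteins despite good biotin and ATP.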